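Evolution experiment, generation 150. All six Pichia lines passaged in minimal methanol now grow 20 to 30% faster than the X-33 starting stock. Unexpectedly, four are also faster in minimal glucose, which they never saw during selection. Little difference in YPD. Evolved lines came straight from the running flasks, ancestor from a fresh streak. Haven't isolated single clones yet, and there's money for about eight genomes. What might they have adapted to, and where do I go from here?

They have probably adapted partly to the minimal medium or passaging regime, which fits gains on glucose but not YPD. I would suspect histidine synthesis first, because X-33 has a partly defective His4 (C557G) and grows more slowly without histidine, which YPD supplies. Biotin, nitrogen or trace metal use and low pH are also candidates. However, only the evolved lines were already acclimated, which could produce the same pattern.

Freeze all six populations now. Revive them alongside the ancestor, give everything two identical passages, and remeasure in all three media, testing the minimal ones with and without 40 mg/L histidine from preculture onward. If the glucose advantage persists even with histidine, try extra biotin, trace metals or buffering separately to see which lets the ancestor catch up.

Then test three or four clones per line and sequence one representative from each, plus your ancestor, at 50-fold coverage or more. Spend the eighth genome on a second clone from the most variable line. Check HIS4 for reversion at codon 557, other changes or extra copies. Genes hit independently in several lines are the ones to reconstruct in X-33.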